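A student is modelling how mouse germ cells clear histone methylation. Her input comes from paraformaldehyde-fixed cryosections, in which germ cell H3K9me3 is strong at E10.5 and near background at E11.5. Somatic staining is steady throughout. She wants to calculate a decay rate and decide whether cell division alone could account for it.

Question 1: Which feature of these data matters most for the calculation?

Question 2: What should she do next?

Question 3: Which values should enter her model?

Answer 1: The drop rests on routinely fixed E11.5 germ cells, which can look falsely negative even when somatic cells stain well. Her rate could be greatly inflated.

Answer 2: She should restain after post-fixing sections for 30 minutes at 37 °C, for example in 4% paraformaldehyde. Extra fixation preserves the signal, so she should not rely on antigen retrieval. Because section evidence is limited, she also needs nuclear spreads from fresh tissue.

Answer 3: She should use only differences that both preparations support, expecting partial reduction rather than clearance.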